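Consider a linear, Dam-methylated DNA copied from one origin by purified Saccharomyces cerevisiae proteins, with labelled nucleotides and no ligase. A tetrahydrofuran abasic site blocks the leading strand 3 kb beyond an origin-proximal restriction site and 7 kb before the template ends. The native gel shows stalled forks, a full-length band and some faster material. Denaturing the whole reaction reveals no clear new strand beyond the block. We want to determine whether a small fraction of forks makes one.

Re-priming leaves a single-stranded gap after the lesion, and duplex-specific enzymes cannot cut within it. The procedure follows from asking what else could survive.

1. Scattered start sites make leading strands vary in length. Cutting at the origin-proximal site fixes the stalled strand at 3 kb.

2. Daughters unwound without restart have a 7 kb single-stranded tail and migrate faster than full-length DNA. Electroeluting the full-length band from a native gel therefore excludes them. A tail of a few hundred bases would not allow this.

3. Unreplicated template remains fully methylated, so DpnI removes it.

4. Lagging-strand daughters ought to be cleavable opposite the gap, yet enough can resist a cut at 20 nucleotides to matter. The reason is unsettled. Resistant signal thus equals protected restart products plus surviving lagging-strand daughters plus background.

5. A molecule survives several enzymes only if every site escapes. Contaminants seldom escape cuts spread out to about 85 nucleotides, whereas a restart gap can exceed that distance. Hence, engineer three different unique sites near 20, 45 and 85 nucleotides, and digest aliquots with DpnI plus the nearest one, two or three enzymes.

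6. Both kinds of daughter are duplex far downstream, so cutting there cannot distinguish them. Their nascent strands can. Run each digest in a native and then a denaturing dimension. A restart daughter with gap g releases strands of 3,000 and 7,000 − g nucleotides, while a lagging-strand daughter releases Okazaki fragments of a few hundred.

7. Widening the window also destroys genuine products whose gaps end before the outermost site. Choose the shortest window that eliminates Okazaki signal and retains both long strands, and treat recovery as a lower bound.

8. True restart requires a lesion and replication. Both strands must therefore disappear with undamaged DNA and without an essential firing factor, such as Sld3.

The distances cannot be derived and have only qualitative support from one system. Check them through the comparison in step 7.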